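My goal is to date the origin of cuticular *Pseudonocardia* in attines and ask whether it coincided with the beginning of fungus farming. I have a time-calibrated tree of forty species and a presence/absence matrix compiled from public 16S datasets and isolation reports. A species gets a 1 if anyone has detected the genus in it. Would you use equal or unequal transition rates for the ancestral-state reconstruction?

Rebuild the matrix before choosing a model. A few wrongly positive tips on early branches can drag the origin back by tens of millions of years, creating the very coincidence you are testing.

1. Trace every record to its source, noting captivity time, tissue, detection method and colony replication. Spend most of your effort here. Reared ants can bear *Pseudonocardia* missing from wild populations, and the stability of *Acromyrmex* strains does not validate other genera. Whole-body positives may come from the gut, particularly in early-diverging lineages, and a 97% 16S match cannot separate the two locations. Culturing can also inflate a rare strain.
2. Split the trait into gut *Pseudonocardia*, cuticular *Pseudonocardia* and cuticular Actinobacteria generally. Descriptions of glands or blooms do not establish the genus.
3. Assign 1 where wild cuticles are consistently positive. Assign 0 where they are adequately sampled and negative, annotating any captive positive as a probable laboratory gain. Assign "?" where only captive or whole-body evidence exists.
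4. Evaluate weak signals relative to blanks and established wild carriers. A minority share of reads is normal. Qualify each zero with the 95% upper prevalence limit, 1 − 0.05^(1/n), for n independent negative colonies and reliable detection.
5. Fill the gaps on early branches first. Preserve freshly emerged workers and foragers from several nests on collection, then directly sequence propleural plates and guts as separate samples. In *Apterostigma*, carriage can be patchy and blooms may lie outside the plates.
6. Reconstruct the history under progressively stricter criteria, watching whether contradictory records drop out. Repeat with and without rarefaction, with sporadic carriers as 0 and as 1, and under both rate models.

Base your conclusion on the strict matrix and report how far the date moves. The evidence behind these precautions is geographically narrow, so check pivotal conflicts by sampling the same colonies before and after rearing.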